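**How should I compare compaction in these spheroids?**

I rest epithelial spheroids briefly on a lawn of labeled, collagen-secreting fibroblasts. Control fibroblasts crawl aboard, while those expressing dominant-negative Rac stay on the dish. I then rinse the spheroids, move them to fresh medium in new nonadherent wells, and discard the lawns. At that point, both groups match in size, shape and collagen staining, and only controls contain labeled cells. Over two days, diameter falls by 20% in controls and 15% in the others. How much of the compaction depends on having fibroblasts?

**Best answer**

You can use the straightforward ratio of the two groups.

Stopping cells from migrating is a poor substitute for removing them when the stalled cells remain in the specimen and keep making matrix. In fly embryos, hemocytes held in the head by dominant-negative Rac load it with collagen IV. The gut and nerve cord become distorted, and cord condensation fails more badly than it does with no hemocytes at all.

Your stalled fibroblasts, however, went into the waste with the lawn. They cannot deposit anything in the wells where compaction happens, and the spheroids began with comparable collagen. Your test group really is free of fibroblasts, so you have no need for an extra cell-killing condition.

Start by taking transfer to the new well as time zero for every spheroid. Measure diameter the same way throughout, for instance as the diameter of a circle with the same projected area, and compare the groups at equal elapsed times. Plot any intermediate images too, since an endpoint can hide a delay.

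Next, note how many spheroids in each group tear or fragment. Summarize those separately, because their dimensions reflect breakage as well as compaction.

Then work out S = (starting diameter − ending diameter)/starting diameter for each intact spheroid. Average within each group and independent preparation, and take 1 − S(without fibroblasts)/S(control). With your figures, that is 1 − 0.15/0.20 = 0.25. Use the variation between preparations for your error estimate.

A quarter of the usual decrease in diameter is therefore lost without fibroblasts. State that you measured diameter, since volume would give a different number. The result covers everything the fibroblasts contribute, including pulling and signaling as well as matrix secretion.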